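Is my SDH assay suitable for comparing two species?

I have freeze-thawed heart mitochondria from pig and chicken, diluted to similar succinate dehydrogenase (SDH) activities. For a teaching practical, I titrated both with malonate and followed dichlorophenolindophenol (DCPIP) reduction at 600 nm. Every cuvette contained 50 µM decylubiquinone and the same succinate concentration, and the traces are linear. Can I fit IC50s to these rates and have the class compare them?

Best answer: Yes, go ahead with the data you have.

Added decylubiquinone causes trouble when an inhibitor binds at the enzyme's quinone site, as carboxamide fungicides do. The two compete, so the inhibitor looks weaker, possibly by a different amount in each species. For those compounds, you would omit the quinone and measure succinate:cytochrome c reductase.

Your inhibitor is malonate, which occupies the succinate site on a different subunit. Decylubiquinone does not compete with it, so the usual DCPIP assay is appropriate.

Subtract the background rate, using either a cuvette without succinate or one with enough malonate to stop the enzyme completely. Divide each corrected rate, v, by that preparation's uninhibited rate, v0. Then fit v/v0 = 1/(1 + ([I]/IC50)^h), where [I] is the malonate concentration and h is the slope. Have the class compare the estimates and their confidence intervals, ideally from several independent preparations.

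State the succinate concentration beside each IC50, because succinate does compete with malonate. You have already held it constant and matched the activities, so the comparison is fair under those conditions.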